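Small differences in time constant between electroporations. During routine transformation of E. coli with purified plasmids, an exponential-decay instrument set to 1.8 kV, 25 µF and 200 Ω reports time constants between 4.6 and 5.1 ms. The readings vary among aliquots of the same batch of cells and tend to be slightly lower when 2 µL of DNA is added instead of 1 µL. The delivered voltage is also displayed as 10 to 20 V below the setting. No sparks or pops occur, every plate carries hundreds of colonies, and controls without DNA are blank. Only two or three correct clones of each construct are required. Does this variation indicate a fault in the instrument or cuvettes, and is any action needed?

No, this is normal variation, and no action is needed. Time constants of 4.6 to 5.1 ms with no arcing are what you expect from well-washed cells at these settings.

The nominal time constant is resistance multiplied by capacitance, so 200 Ω and 25 µF give 5.0 ms. Your sample provides a second path for current in parallel with the resistor, which usually brings the reading a little below that, while component tolerances can put it slightly above. Small differences in volume, temperature and residual salt account for the scatter among aliquots. Adding 2 µL of DNA introduces a few more ions than adding 1 µL, hence the slightly shorter pulse. The voltage shortfall is only about 1% of the setting, which is ordinary and has no practical effect on transformation.

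The plates are the best evidence that everything is working. Hundreds of colonies with blank controls is far more than you need, so pick three or four well-separated colonies per construct, grow them with selection and verify them as usual. Keep the plates sealed at 4°C until the clones are confirmed. For future transformations with purified plasmid, 1 µL is plenty, and you can dilute the DNA or plate less if colonies are crowded.

It would only be worth investigating if time constants fell below about 4 ms, samples began to arc, or colony numbers dropped sharply. The usual cause is salt in the DNA or the cells, and pulsing an aliquot without DNA tells you which. A normal reading points to the DNA, which you can dilute or desalt, while a low one suggests that the cells need another wash in cold 10% glycerol.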